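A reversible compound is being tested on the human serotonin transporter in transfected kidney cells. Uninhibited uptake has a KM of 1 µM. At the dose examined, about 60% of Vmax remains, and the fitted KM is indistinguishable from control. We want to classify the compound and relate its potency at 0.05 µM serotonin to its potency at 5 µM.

Treat the transporters as a resting fraction, 1 − θ, and a cycling fraction, θ = [S]/(KM + [S]). The first faces outward. The second mostly faces inward, because potassium-bound return is slow. Assigning them apparent inhibition constants Kic and Kiu gives

v = Vmax[S]/{KM(1 + [I]/Kic) + [S](1 + [I]/Kiu)}.

Setting v to half its control value yields

1/IC50 = (1 − θ)/Kic + θ/Kiu.

The surviving fraction of Vmax is f = 1/(1 + [I]/Kiu), so KM changes by the factor f + (1 − f)Kiu/Kic.

Suppose inward preference makes Kiu = Kic/4. With f = 0.6, KM falls only to 0.7 µM, which noise readily obscures. Yet between our two serotonin concentrations, θ rises from 0.05 to 0.83 and IC50 falls threefold.

IC50 is thus the more sensitive readout. Measure it concurrently at 0.05, 1 and 5 µM, with linear uptake and matched preincubation, and fit both constants. Assign pure noncompetitive inhibition only if the low-to-high IC50 ratio is closely bounded around 1. This picture has been tested with few compounds and assumes normal ion gradients, so check the predicted KM against your measured interval.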